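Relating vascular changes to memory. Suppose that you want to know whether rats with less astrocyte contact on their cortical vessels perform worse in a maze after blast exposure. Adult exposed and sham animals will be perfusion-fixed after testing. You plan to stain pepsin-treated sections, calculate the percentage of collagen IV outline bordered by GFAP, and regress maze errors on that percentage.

Validate the vessel outline before fitting the regression. In perfusion-fixed adult rat cortex, sham or blast-exposed, GFAP-rich segments very often stain weakly or not at all for collagen IV, despite pepsin. Your predictor would omit them.

Look for gaps in spare sections from both groups, adding an endothelial marker that remains continuous after retrieval. If gaps appear, first try an independent mask, confirming continuity and preserved GFAP staining in your rats. Choose carefully: in mice, tomato lectin labels incompletely and fluorescent gelatin perfusion reduces GFAP-positive area. Relate maze errors only to coverage from a verified mask.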